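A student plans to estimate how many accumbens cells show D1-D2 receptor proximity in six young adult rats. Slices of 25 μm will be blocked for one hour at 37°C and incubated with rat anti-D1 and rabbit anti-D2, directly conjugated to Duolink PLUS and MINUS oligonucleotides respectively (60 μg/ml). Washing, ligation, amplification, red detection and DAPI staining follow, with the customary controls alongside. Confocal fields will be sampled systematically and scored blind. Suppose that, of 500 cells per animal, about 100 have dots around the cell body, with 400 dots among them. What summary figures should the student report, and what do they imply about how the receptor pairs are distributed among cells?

The student should report that about 20% of cells are positive (100/500), with about 4 dots per positive cell (400/100), equivalent to 0.8 dots per cell overall. Each figure should be calculated per rat and given as a mean and spread, with n = 6. Detectable D1-D2 proximity is concentrated in a minority of cells.

If dots were scattered randomly among similar cells at an average of 0.8 each, roughly 55% of cells would have at least one, and those would average about 1.5. Finding four each in only a fifth of cells points to a distinct subpopulation, which the overall mean alone would hide.

A rat antibody on rat tissue might suggest background from endogenous immunoglobulin, but that requires an anti-rat secondary probe. Here the oligonucleotides are attached directly to the primaries, so the tissue's own IgG is not detected.

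Each dot marks receptors within a few tens of nanometres of each other, and only some pairs yield a dot, so the counts are a relative measure of receptor proximity around cell bodies.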